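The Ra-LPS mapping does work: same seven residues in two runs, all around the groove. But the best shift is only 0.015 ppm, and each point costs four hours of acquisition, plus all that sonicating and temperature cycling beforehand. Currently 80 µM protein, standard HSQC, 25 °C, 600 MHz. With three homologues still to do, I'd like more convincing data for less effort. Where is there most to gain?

Probably in trying smooth LPS and measuring peak intensities. The O-antigen helps LPS disperse, which should cut preparation, though it still aggregates and larger shifts aren't guaranteed. Titrate your current protein from 0.1 to 0.8 mg/mL, watching peak heights, and switch if the same seven residues respond at least as well.

You can try intensities on your existing spectra. Ra-LPS forms large aggregates, so protein bound to them is mostly invisible. Plot dilution-corrected I/I0 by residue and look for extra loss around the groove.

For the homologues, record just a reference and two points, aiming for 30 to 50% signal loss if mapping by intensity. Try SOFAST-HMQC with a 0.2 s recycle delay for 30 to 60 minutes, at 35 °C if they tolerate it. If you keep Ra, sonicate and cycle one large batch, freeze aliquots, and just warm and briefly sonicate each before use.

If the loss is uniform, try LPS in DHPC micelles against a detergent-only reference, or soluble core oligosaccharide if the groove binds sugars. One groove mutant that loses binding will convince more than extra points.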